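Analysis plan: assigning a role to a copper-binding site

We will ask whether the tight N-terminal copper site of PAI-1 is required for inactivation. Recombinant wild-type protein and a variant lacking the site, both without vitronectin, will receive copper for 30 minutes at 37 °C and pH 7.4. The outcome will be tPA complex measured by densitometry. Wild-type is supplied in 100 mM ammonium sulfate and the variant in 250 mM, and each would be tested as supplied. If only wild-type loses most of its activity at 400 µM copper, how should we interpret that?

A hasty reading would credit the missing site with protection that the buffer can supply. High ammonium sulfate suppresses copper inactivation of both proteins, and at 250 mM even wild-type needs over 1 mM copper to lose half its activity. The tight site does not drive inactivation, so the supposed result would point to the wrong mechanism.

We will therefore exchange both proteins into 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4. Sensitivity probably returns after salt removal, and we will verify this by testing the variant with 0, 20, 150 and 1000 µM copper in both buffers at matched pH and protein concentration. If neither responds, we will check for chelators.

The main comparison will use 4 µM protein with zero and 5–1000 µM CuSO₄, pH readjustment with NaOH, fixed timing and equimolar tPA. Background-subtracted bands will be normalised to each protein's incubated copper-free control. Doses will not be chosen from the tight site's affinity.

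We will exclude comparisons made at unequal salt, and draw conclusions about the site only from the matched low-salt curves.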